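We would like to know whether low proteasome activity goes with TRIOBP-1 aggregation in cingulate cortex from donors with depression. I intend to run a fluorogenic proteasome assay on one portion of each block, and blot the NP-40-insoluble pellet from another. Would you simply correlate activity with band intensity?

Your pellet will collect cytoskeleton as well as aggregates, and TRIOBP-1 binds actin. There are cortex samples in which patients' mild-pellet signal is roughly halved even though their stringent pellets are positive far more often than controls', so your correlation could run backwards.

Switch to ultracentrifugation with successive washes in 1.6 M sucrose plus Triton, 1 M NaCl plus DNase, and 0.5% sarkosyl. Establish on pilot tissue that this strips out actin without losing a known aggregate. Then read the donor blots blind, and compare proteasome activity between those with and without a band.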